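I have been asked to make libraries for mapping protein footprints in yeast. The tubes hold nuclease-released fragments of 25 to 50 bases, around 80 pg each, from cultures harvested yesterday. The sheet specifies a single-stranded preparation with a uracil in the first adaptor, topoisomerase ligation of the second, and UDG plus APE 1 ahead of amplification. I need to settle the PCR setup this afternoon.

I will keep the digestion, adding 1 µL each of UDG and APE 1 per 50 µL PCR mix for 15 minutes at 37°C, then filling in for five minutes at 72°C before cycling.

I would hesitate with ancient material, where these enzymes cut deaminated inserts and can silently remove the 3′ C-to-T signal. That would call for a dSpacer adaptor without enzymes. But yesterday's yeast has negligible uracil. My fragments are too short for size selection, and at this tiny input digestion controls dimers better, so the sheet stands.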